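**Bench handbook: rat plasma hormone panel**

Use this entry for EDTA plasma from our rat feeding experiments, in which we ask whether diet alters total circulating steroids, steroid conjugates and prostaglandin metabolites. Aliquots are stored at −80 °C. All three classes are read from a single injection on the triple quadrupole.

Most people would first acidify to loosen protein binding, but phosphoric acid can cost recovery.

1. Add internal standards to track handling.
2. Incubate unacidified plasma with proteinase K (0.4 mg/mL) and CaCl2 (5 mM) for 15 minutes at 37 °C. This probably liberates hormones otherwise lost in the pellet.
3. Add 0.5 plasma volumes of 0.1 M ZnSO4 and one of cold methanol, then spin, because protein fouls columns.
4. Dilute the supernatant to 25% methanol so HLB retains the analytes.
5. Check raw areas against undigested rat plasma, because supporting evidence is sparse.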